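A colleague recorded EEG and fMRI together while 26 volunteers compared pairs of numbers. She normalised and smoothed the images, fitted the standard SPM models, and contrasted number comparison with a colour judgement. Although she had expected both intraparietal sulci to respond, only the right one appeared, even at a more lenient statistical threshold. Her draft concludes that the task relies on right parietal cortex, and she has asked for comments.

This draft may be calling a region inactive when it was never analysed. EEG hardware can dim nearby cortex, probably through its cables, and SPM drops any voxel that fails to exceed 80% of the global mean in even one volume. A voxel lost in one volunteer is lost to the group, so the lenient threshold settles nothing.

She should first display the group mask and all 26 first-level masks over the anatomy, calculate how much of each sulcus they include, and compare any holes with the mean functional images and cable route.

If excluded cortex still has signal, she can average the smoothed, normalised mean images, M, into a grand mean, G. She should then multiply each volunteer's smoothed volumes by G / M, avoiding near-zero denominators, and refit both levels. This correction has little validation and leaves shared dimming in place, so the new masks need checking too.

A lateralisation claim then requires a direct hemispheric test with matched coverage, after comparing temporal signal-to-noise ratios. Without usable signal, the left sulcus is not assessable.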